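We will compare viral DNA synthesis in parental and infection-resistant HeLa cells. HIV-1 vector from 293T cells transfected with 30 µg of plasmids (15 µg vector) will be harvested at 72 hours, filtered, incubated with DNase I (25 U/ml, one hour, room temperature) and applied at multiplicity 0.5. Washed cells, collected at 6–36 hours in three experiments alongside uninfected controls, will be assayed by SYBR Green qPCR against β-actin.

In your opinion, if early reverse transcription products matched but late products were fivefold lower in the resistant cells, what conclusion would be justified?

The obvious reading is that the vector enters resistant cells and begins reverse transcription normally, but less of its DNA reaches completion.

Plasmid carryover is the natural worry. Vector plasmid contains both target sequences, DNase digestion can be incomplete, and uninfected controls reveal only reagent contamination or nonspecific amplification. Could plasmid be producing the matching early signals and hiding an entry defect?

The late result limits that possibility. Both lines receive the same stock and washes, so they should carry similar backgrounds. Even if every late copy in the resistant cells were plasmid, that would be only a fifth of the parental late signal. Plasmid contributes just one or two early targets per late target, while genuine early products are at least as abundant as late ones, so most of the early signal must still be newly made DNA. Subtracting a shared background would leave the early values equal and make the late difference larger. A reverse transcriptase inhibitor control would refine the size of that difference, but carryover cannot reasonably create this pattern.

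The straightforward conclusion therefore holds. Provided the gap persists across the time course, the resistant cells support entry and initiation but accumulate about fivefold less late viral DNA, or possibly less still. The defect lies after early synthesis, in either completing the DNA or protecting it from degradation.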